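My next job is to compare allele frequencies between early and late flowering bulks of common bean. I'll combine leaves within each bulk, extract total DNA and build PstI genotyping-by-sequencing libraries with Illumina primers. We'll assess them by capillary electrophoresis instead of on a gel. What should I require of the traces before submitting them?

Total bean leaf DNA includes mitochondrial DNA, which can give these libraries a dominant peak around 90 bp. Bulking won't remove that template, nor will titrating adapters against apparent dimer. If the peak appears and depends on bean DNA, I'll suspend ground leaf in buffer containing 0.5% Triton X-100, spin for 10 minutes at 200 g and extract the pellet. Then I'll anneal and extend at 72°C with suitably long primers. The pairing suppresses the product, though each step's share is unsettled. I'll finish by selecting 200 to 500 bp.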